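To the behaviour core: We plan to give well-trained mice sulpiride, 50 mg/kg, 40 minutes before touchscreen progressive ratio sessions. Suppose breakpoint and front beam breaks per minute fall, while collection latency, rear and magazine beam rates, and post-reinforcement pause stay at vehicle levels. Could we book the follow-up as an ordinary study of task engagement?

Reply: Your reading assumes that the mice move normally, so I looked at what would support that. Practised actions can withstand dopamine blockade that reduces spontaneous movement, probably because training protects them. Normal latencies can therefore conceal general slowing.

That mistake requires trained actions to be your only evidence about movement. You would also have rear beam rates, which sample activity away from the screen. General suppression should lower all zones, whereas your decline would be confined to where the mice work. That pattern suggests reduced engagement.

Book the follow-up as usual, with a second antagonist at the same receptor and its own vehicle sessions. You need no additional locomotor days.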